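How can something essential make no difference when you add it? Immunologists face this puzzle when they feed one of the body's own proteins to dendritic cells, which show protein fragments to T cells. Some T cell receptors react strongly even without the feeding, probably because the cells already exhibit fragments of their home-made copy.

Biophysicists face it with a protein that snaps shut around maltose. Made in mammalian cells, it can ignore the sugar entirely. It is closed already, probably around something picked up from its host that washing fails to dislodge. Each experiment apparently starts with the job partly or wholly done.

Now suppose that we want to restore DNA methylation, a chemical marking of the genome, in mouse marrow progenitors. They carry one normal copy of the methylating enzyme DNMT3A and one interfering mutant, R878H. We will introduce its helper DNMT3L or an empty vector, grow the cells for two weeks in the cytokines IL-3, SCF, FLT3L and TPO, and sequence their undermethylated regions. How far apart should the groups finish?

Once again, the comparison group has some of what we mean to provide, and whatever it accomplishes alone comes out of the visible effect. The empty-vector cells correspond to the unfed dendritic cells or the sugar-free protein, and their surviving enzyme activity to the unnoticed supply. Anyone expecting the whole difference between mutant and healthy marrow could mistake a good rescue for a poor one.

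Analogy cannot say how far the control will move. In these cultures it recovers partway, probably because the growth conditions keep DNMT3A levels high. Cells with no DNMT3A barely budge. Evidence on the size is sparse, so a quarter to half of the deficit is only a planning guess.

If fresh mutant and normal marrow stood at 30% and 70% methylation, that would put the control at 40–50%. DNMT3L, which brings such cells to roughly normal, would lead by 20–30 points instead of 40. Plan enough replicates for the smaller lead, refine the guess with a two-week empty-vector pilot, and credit DNMT3L only with its gain over controls cultured alongside it.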